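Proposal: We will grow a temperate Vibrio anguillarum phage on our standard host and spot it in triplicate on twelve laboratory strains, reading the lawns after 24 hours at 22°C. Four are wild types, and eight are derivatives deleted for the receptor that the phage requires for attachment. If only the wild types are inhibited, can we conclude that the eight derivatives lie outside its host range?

Review: This draws a negative conclusion from material prepared in just one way, which is often risky because the effects of preparation persist into testing. With these phages, a different propagation host can widen spot-test range severalfold without any change of sequence. A narrow result from one stock is usually a poor forecast for the next.

That effect, though, probably works through methylation that shields incoming DNA from restriction, and it needs a phage that can get into the cell. Your eight derivatives lack the required receptor. Whatever marks the DNA carries, the particles cannot attach to deliver it.

The conclusion would stand. Go ahead with the single stock and triplicate spots, using the wild types to show that the stock is active.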